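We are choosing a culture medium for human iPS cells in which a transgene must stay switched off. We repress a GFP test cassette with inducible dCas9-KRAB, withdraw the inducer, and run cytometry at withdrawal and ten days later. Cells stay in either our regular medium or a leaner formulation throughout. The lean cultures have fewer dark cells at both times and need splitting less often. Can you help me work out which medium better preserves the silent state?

Your lean cultures already differed when the inducer came out, so their later brightness cannot simply be read as forgetting. Dividing by the starting dark fraction will not settle it, because the remaining dark cells may have been repressed to a different depth.

Begin by setting a fixed gate at the 99th percentile of GFP-negative cells, checking background in both media. Overlay the withdrawal histograms with an uninduced control. If the shift holds, report that lean medium gives poorer initial silencing and that its effect on inheritance is unresolved.

To ask about preservation directly, silence one culture in regular medium and split it between the media at withdrawal. Both arms then share a baseline. Calculate final off fraction divided by initial off fraction, and compare by population doublings as well as days, since slow growth can flatter the lean medium. Keep induced controls in each medium to see whether it weakens ongoing repression.

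Alternatively, sort a distinct dark population before withdrawal, check its H3K9 methylation, and follow it with and without inducer, limiting your claims to that subset.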